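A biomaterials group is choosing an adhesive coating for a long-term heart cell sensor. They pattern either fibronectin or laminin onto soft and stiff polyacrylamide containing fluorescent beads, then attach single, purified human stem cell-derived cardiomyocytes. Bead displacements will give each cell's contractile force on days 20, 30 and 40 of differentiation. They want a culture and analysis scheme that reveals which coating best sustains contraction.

Start with how a data point arises. A late force exists only if the cell remains measurable, and its value reflects coating, stiffness and feed together. The feed must therefore sustain cells until the last recording.

Restoring glucose after purification favours size and strength at day 20, but tends to bring weakening and earlier death, particularly on stiff gels. Either coating could take the blame. Lactate-fed cells hold up better, possibly through more oxidative metabolism.

It follows that the purification medium should stay on. Use glucose-free RPMI 1640, glutamine, B27 with insulin and 4 mM sodium DL-lactate from day 12 to day 40, renewed every second day, without glucose recovery. At day 17 replating, include 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours.

Because losing weak cells inflates averages, calculate R = F(day 40)/F(day 20) per cell under 1 Hz pacing. Because forces are roughly lognormal, report exp(mean(ln R)), together with retention. Because most cells drop out, start with at least threefold excess.

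Support is limited and mixed across laboratories, so pilot both feeds on every surface for the whole period.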